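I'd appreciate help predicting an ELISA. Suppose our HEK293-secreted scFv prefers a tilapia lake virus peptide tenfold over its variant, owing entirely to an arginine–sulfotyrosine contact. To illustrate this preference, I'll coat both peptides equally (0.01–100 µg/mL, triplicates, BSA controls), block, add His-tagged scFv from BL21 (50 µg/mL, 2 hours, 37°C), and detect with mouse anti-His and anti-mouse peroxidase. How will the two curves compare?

The two curves should roughly overlap, and the tenfold preference will disappear.

What matters is the switch from HEK293 to BL21. Many scFvs keep their specificity when made in bacteria, but yours depends on a modification. I take the sulfotyrosine to be on the scFv, contacting an arginine in the preferred peptide. Tyrosine sulfation is carried out by Golgi sulfotransferases during secretion from animal cells, and ordinary BL21 lacks these enzymes. Even a perfectly folded bacterial scFv will therefore have plain tyrosine at that position.

Because that contact accounts for the entire preference, binding to the preferred peptide should fall to about the level of the variant. Your 50 µg/mL of scFv is roughly 2 µM, so the remaining contacts may well give signals that rise together with coating concentration. If those contacts are too weak to survive washing, both curves will stay near the BSA background.

To illustrate the preference, use the HEK293-secreted scFv and titrate it against a fixed peptide coating, so that saturation does not hide the difference.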